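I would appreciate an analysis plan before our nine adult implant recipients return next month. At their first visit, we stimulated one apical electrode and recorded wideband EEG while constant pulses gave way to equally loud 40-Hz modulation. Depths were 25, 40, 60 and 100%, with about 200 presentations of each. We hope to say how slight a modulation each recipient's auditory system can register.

The customary analysis measures the cortical change response and follows its growth curve down to threshold. Its flaw is that most recipients show this response only at 100%, even when they encode your other depths. You would overestimate their thresholds or obtain none.

Reanalyze the modulated portions for the 40-Hz steady-state response. Work from the far-side mastoid against Cz, and bridge each pulse artifact by linear interpolation before any filtering.

Use next month's visit to confirm that what remains is neural, because the device also produces 40 Hz. Collect five minutes apiece at 34, 37, 40 and 43 Hz, fully modulated. Unwrapped phase lag should climb about 11–18 degrees per hertz, equivalent to a 30–50 ms delay. A flat line means artifact and makes that recipient unmeasurable.

For everyone else, take two-second, whole-cycle segments, remove the 5% with the widest voltage swings, and run Hotelling's T² on the complex 40-Hz coefficients. The lowest depth reaching p < 0.05 puts a ceiling on the encoding threshold, although its relation to perception remains unvalidated.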